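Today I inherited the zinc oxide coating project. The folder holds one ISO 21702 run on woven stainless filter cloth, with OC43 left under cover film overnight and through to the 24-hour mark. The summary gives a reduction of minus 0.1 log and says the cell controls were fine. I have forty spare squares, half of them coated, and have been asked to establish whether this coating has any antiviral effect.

The comparator is bare stainless cloth, and a day of wet contact with steel filter can cost OC43 some four to five log. My near-zero figure could therefore mean two active surfaces. I cannot assume that, since the evidence covers a single filter material, but an identical repeat would settle nothing.

First I will pull the absolute titres and check minimum control recovery. Then I will rerun with three empty sterile plastic dishes treated exactly like the squares, plus bare squares harvested immediately. The fall from that baseline to plastic is ordinary decay. The gap from plastic to bare cloth belongs to the steel. The gap from plastic to coated cloth, which I must flag as nonstandard, belongs to coating and exposed wire together.

If the steel proves active, I need an exposure in which it does little. I will leave 75 µL uncovered on 2.5 cm squares and on plastic in the cabinet until dry, roughly three hours. Provided bare cloth and plastic then give similar titres, I can finally read bare minus coated as the coating's effect.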